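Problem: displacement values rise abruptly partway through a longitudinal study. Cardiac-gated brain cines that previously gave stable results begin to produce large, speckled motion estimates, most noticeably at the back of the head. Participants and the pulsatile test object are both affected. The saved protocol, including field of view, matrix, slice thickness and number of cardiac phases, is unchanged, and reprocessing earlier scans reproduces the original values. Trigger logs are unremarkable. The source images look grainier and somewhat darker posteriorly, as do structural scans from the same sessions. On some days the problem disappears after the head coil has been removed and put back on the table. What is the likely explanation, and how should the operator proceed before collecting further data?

The likely cause is an intermittent connection to the posterior elements of the head coil. Losing their signal makes the back of the image darker and noisier, and the motion algorithm reads that noise as displacement. The affected test object and structural scans point to hardware, while recovery after reseating implicates the plug, socket or cable. A failing preamplifier or changed coil element selection is less likely.

The operator should pause data collection, check element selection in the scan headers, and inspect the connectors for debris or damaged pins. Next, run the manufacturer's coil test, or scan a uniform phantom with individual channel images and a noise-only acquisition, keeping intensity normalisation off. Repeat after several reseatings, since one pass cannot exclude an intermittent fault.

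Weak or erratic posterior channels would confirm the diagnosis. If a spare coil of the same model works reliably, suspect the original coil. If it also fails, suspect the table socket or receive chain. Either way, send the results to the service engineer.

Resume once signal-to-noise ratio and test object displacement consistently match their earlier values, and add a brief coil check to each scanning day. Use posterior signal-to-noise ratio to identify affected sessions, including any before the obvious jump, and repeat or exclude them, because smoothing will not reliably remove the bias.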